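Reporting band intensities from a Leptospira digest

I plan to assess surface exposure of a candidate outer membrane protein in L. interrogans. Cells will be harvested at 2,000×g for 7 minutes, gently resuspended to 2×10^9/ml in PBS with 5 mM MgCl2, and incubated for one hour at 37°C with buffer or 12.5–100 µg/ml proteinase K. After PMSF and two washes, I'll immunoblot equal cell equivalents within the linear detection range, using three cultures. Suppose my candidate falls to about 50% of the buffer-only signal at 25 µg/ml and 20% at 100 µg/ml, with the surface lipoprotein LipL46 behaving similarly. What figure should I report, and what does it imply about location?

Consider first whether the enzyme could run short. At 100 µg/ml, proteinase K is about 3.5 µM, or roughly a million molecules per cell, so supply is ample. Cleavage can still be slow for folded or shielded proteins. Simple first-order loss from 50% at 25 µg/ml would predict about 6% remaining at 100 µg/ml. Your 20% suggests some copies are harder to reach, but without a plateau it doesn't define a protected pool.

The other concern is the fragile leptospiral outer membrane, since LipL46 would be digested in both intact and leaky cells. For leakage alone to explain your result, roughly 80% of cells would have to become accessible. That is unlikely with a slow spin, gentle resuspension and magnesium, and you can check it by reprobing for a periplasmic protein such as FlaA1, which should stay steady.

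Report about 50% loss of full-length signal at 25 µg/ml and 80% at 100 µg/ml after one hour, relative to buffer, alongside LipL46. With the periplasmic marker preserved, this supports surface exposure of at least part of the protein. The 80% measures cleavage under these conditions, so don't present it as an exact surface fraction or assign the remaining 20% to the interior.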